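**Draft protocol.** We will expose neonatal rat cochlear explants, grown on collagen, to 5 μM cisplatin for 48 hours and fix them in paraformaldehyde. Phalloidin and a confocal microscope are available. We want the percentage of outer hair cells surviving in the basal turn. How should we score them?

**Comments.** Two days of injury gives cells time to come apart, and any piece that lasts will advertise a cell that no longer exists. Similarly, radioactive metal from dying transplanted cells settles in bone, exaggerating how many cells got there.

Your lasting piece would be the hair bundle. In neonatal mouse explants, cisplatin leaves some bundles without bodies, so surface counts overstate survival. Suspect this in rats, and check.

1. Stain with phalloidin and an antibody against myosin VIIa.
2. Examine individual planes from bundle to cell body at matched positions.
3. Count only bundles with bodies as intact, and express their mean as a percentage of the control mean.
4. Record bodiless bundles and bundleless bodies separately, to learn which way surface counts would err.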